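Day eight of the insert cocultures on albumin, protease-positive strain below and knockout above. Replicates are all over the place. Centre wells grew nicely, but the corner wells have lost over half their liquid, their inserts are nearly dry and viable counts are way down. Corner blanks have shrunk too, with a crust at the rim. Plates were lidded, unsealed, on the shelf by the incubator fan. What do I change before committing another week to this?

Stop the evaporation first. The shrunken, crusted blanks show that the corners are drying out, most likely because of the fan, and concentrated medium and dry inserts would account for the low counts.

Move the plates away from the fan and into a lidded box with a dish of sterile water or wet towels, leaving the lid slightly open for air. Fill the outer wells and any spaces between wells with sterile water, and use only the inner wells for cultures. A 24-well plate leaves you eight, so plan on extra plates. With 6-well or 12-well plates, rely on the box and water between wells. Tape the lid edges with micropore tape, since an airtight seal could limit oxygen.

Spread each treatment across plates and randomise positions, with a blank on each plate. Use the manufacturer's volumes above and below the insert, and check that the membrane touches the lower medium without trapped bubbles. Losing that contact cuts the knockout off from the digestion products.

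Before committing, run a medium-only plate with inserts for 48 hours in the new setup. Weigh it at the start and end, and measure the volumes in the outermost wells you plan to use, because total weight can hide local losses. Aim for under about 1% loss per day from those wells. If it is higher, switch to a humidified incubator or replace the measured loss daily with sterile water, as topping up with medium adds salts and nutrients.

Treat this run as a pilot. Exclude the dried wells and use the centre ones only as a guide, since they may have concentrated too. Next time, record final volumes so you can report total viable cells per compartment as well as counts per mL.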